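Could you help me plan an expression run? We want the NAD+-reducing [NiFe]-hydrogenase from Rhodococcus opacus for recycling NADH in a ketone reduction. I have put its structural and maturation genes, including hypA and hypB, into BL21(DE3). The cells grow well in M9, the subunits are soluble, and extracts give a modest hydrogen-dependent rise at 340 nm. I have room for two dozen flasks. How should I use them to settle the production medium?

Spend 21 flasks on NiCl2, with three each at 0, 0.3, 1, 5, 25, 100 and 500 µM. BL21 is poor at importing nickel, but a borrowed concentration could mislead you in either direction. Cupriavidus necator soluble hydrogenase is satisfied by 1 µM in M9 autoinduction, even without a permease, and may suffer at 25–100 µM. Its regulatory counterpart, induced with IPTG, can keep gaining up to 100 µM despite having one. The evidence is mixed and the difference unexplained, so your enzyme needs its own test.

Start with lactose autoinduction at 22–25°C, sampling at 36, 38 and 40 hours and recording growth. Break the cells under argon with 50 mM succinate, and include 5 µM NADH in the H2/NAD+ assay. These conditions come from the Cupriavidus soluble enzyme and may need adjusting.

Convert slopes to U/mg with (ΔA340/min × assay mL)/(6.22 × path in cm × mg protein), and keep the smallest dose giving full activity. If activity remains modest, try the permease HoxN1 and repeat the series, since better uptake may achieve what extra nickel cannot.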